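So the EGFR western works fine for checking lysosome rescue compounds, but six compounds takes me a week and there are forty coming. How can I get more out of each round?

I'd move to a 96 well EGFR immunostain, read by imager or in-cell western, and save blots for hits.

- Use just time zero and the chase time that best separates healthy from diseased cells, keeping your current EGF and cycloheximide conditions.
- At one dose in triplicate, forty compounds fit on about five plates using inner wells, each with healthy, vehicle and 100 nM bafilomycin controls.
- Normalize to cell number and each compound's own baseline, so toxicity or lower expression doesn't pass as rescue.

Validate one plate against compounds you've already blotted. Fluorescent EGF is quicker if you have an imager, though it tracks ligand loss. If staining is poor, the same two time points on 26 well gels fit about ten compounds per gel.

Defects and their rescue can be cargo selective, so before calling a compound inactive, try a receptor with another entry route, such as the lipid raft protein CAR (coxsackievirus and adenovirus receptor).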